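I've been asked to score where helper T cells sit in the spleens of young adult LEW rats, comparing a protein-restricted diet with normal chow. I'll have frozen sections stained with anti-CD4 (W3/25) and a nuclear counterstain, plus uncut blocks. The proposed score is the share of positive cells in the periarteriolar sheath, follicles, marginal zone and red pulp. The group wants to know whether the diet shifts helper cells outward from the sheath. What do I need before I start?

I need a T-cell marker on the same section. In these rats W3/25 stains marginal zone B cells as well as T cells, and it also stains red pulp monocytes and macrophages. Follicular B cells stay unstained, so pale follicles would give me false reassurance that B cells are out of the picture.

That matters for this score. A broader ring of marginal zone B cells could look like helper cells moving outward, even if no T cell had moved. Raising the threshold is no answer, since by cytometry nearly half of those B cells are as bright as CD4 T cells.

I'll cut fresh sections and stain CD3 together with CD4, adding a B-cell stain such as IgM to help outline the compartments. I'll count a nucleated cell as a helper T cell only if it has both CD3 and CD4. For each rat, I'll divide the double-positive count in each compartment by the double-positive total, and also record cells per unit area. Those are the values I'll compare between diets.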